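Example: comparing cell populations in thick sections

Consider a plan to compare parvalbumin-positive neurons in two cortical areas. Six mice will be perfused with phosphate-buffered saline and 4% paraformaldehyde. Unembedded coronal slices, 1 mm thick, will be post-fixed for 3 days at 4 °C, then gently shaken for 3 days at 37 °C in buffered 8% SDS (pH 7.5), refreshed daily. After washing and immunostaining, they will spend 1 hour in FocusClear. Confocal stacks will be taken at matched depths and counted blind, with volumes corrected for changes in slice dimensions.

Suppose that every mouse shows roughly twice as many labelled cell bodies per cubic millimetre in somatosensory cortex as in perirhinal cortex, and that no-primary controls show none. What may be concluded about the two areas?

My first thought is whether warm SDS would extract a small, soluble protein like parvalbumin from tissue with no supporting hydrogel. However, perfusion and three days in paraformaldehyde crosslink proteins extensively, and tissue fixed this well can be delipidated at 37 °C without embedding. To create the whole difference, extraction would have to hide half the perirhinal cells while sparing somatosensory ones. Losing a few faint cells is plausible, but such selective loss is unlikely.

I also wonder about antibody penetration and clearing through a millimetre of tissue. Either could dim the centre, but both areas are cortical grey matter, processed alike and imaged at matched depths, so I wouldn't expect anything near a twofold bias. Volume changes are corrected, and the blank controls argue against autofluorescence or secondary antibody binding.

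I would conclude that somatosensory cortex has roughly twice the density of parvalbumin-immunoreactive neurons as perirhinal cortex at the sampled depths, consistent with the known sparseness of perirhinal parvalbumin staining. That describes detectable cells per volume, and does not by itself measure total interneuron numbers or the strength of inhibition.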